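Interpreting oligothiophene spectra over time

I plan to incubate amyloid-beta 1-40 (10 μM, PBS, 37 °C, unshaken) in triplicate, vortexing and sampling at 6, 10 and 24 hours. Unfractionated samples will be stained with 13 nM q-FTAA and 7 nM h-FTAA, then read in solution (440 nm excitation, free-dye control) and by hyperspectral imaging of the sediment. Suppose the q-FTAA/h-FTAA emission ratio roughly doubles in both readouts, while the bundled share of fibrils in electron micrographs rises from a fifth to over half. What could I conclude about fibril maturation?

Suppose I called this maturation and was wrong, despite a clean free-dye control. What could that control have missed? My first thought is soluble oligomers, which remain in unfractionated samples and might light up h-FTAA. Their disappearance could raise the ratio without any change in the fibrils. But they would have to supply something like half the early h-FTAA signal, and the effect should largely vanish when I image sedimented material. The ratio doubles there too, so oligomers are an unlikely explanation.

Going back to staining, an increasing fibril mass could change how the dyes compete for sites or transfer energy to one another. That would matter most if the early fibrils were crowded with dye. I have only 20 nM total dye against 10 μM peptide, so even at 10% conversion there would be roughly fifty aggregated peptides per dye molecule. Some contribution at the earliest time is possible, and measuring pelletable peptide would size it, but a pure loading effect wouldn't explain the increased bundling seen independently by electron microscopy.

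Further back, vortexing could fragment fibrils and accelerate growth, while grid drying could push fibrils together. Identical preparation makes drying a weak explanation for a rise from a fifth to over half, especially with a parallel change in solution. Vortexing the same tubes could well affect the timing, so my time course describes intermittently mixed samples, but the structural change would still be real.

I would conclude that the fibril population matures between 6 and 24 hours, becoming more bundled and relatively more q-FTAA-fluorescent, and that the ratio is a useful marker of that change under these conditions. I couldn't say whether bundling itself creates the q-FTAA sites or accompanies internal repacking, nor whether existing fibrils convert or later-forming fibrils differ.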